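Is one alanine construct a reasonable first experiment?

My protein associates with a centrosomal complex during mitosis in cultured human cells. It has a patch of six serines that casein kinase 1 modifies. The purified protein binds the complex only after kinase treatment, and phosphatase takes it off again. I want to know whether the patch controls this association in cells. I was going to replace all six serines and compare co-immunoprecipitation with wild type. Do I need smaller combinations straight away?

No, start with all six. Smaller combinations are needed up front when phosphorylation drives a protein out of a complex. In that setting, extra alanines may weaken binding and so stand in for the missing phosphates, making the complete mutant look normal.

Your protein needs phosphate to get on. Losing the sites and damaging a contact would both reduce association, so weakened binding cannot cancel your phenotype. Replacing the whole patch also covers redundancy among the sites.

Express mutant and wild type near endogenous levels, preferably with the native protein depleted. Collect equally synchronised mitotic cells, lyse them with phosphatase inhibitors, and normalise the recovered complex to the amount of bait. Include an untagged control, and confirm that the mutant has lost phosphorylation.

If binding drops, check folding and see whether kinase inhibition has the same effect on wild type, since alanines can disrupt an interface directly. You can then map individual sites. If binding persists, look for other phosphosites or a second route of recruitment.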